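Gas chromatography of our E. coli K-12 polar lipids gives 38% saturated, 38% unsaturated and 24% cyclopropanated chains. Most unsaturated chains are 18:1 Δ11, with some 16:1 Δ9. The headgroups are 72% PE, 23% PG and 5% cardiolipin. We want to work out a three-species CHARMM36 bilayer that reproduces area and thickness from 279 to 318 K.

Fix the saturated fraction first. Chromatography counts detached chains, so it reports Σxᵢnᵢ/ΣxᵢNᵢ, where lipid i has mole fraction xᵢ and nᵢ saturated chains out of Nᵢ. If every sn-1 chain is palmitoyl and every partner is kinked, nᵢ = Nᵢ/2, giving 50% at any mixing ratio and risking gel. Reaching 38% with so little cardiolipin requires a PE or PG without saturated tails.

Give PG two cy17:0 cis-9,10 chains, PE one palmitoyl and one unsaturated chain, and cardiolipin two palmitoyls, one cy17:0 and one unsaturated chain. Saturation becomes (0.72 + 0.10)/2.10, or 39%.

The measured unsaturated total also pools different lengths and kink positions, which pack poorly together. Collapsing them into Δ11 removes that disorder, especially in the cold. Since a more central kink disrupts packing more, fill those positions with non-native 18:1 Δ9.

This compensates for structure only, and not every laboratory finds it works. Test area, thickness and trans dihedral fraction against the complete mixture across your range, using microsecond replicates at 279 K and watching for departures from linearity.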